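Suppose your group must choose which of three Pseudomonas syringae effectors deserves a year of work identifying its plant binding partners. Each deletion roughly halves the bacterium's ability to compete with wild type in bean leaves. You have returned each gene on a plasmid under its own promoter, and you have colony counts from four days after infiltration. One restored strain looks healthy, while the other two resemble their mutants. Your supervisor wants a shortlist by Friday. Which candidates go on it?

Keep all three until you have sampled deep into the population plateau. A plasmid can correct a defect long after that defect becomes visible, so Friday's shortlist could exclude perfectly good genes. Compete each mutant and each restored strain separately against wild type, harvesting on days 4, 7 and 14, and commit beforehand to deciding on the last. Credit rescue when the restored strain significantly outperforms a mutant that is still impaired. Support for that two-week figure is limited, so let each gene's time course check it before you drop a candidate.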